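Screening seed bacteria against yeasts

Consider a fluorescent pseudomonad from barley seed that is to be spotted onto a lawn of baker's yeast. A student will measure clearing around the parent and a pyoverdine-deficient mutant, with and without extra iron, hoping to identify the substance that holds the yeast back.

A clear zone reflects everything a colony releases. Mutation and added iron both shut down the pyoverdine pathway, so either also removes anything that depends on it. In Pseudomonas putida W15Oct28 tested against P. aeruginosa, they abolish antagonism that pyoverdine alone cannot explain, which is reason to check with yeast too. Apply purified pyoverdine at the parent's level on the same agar, alone and beside the mutant. Credit iron sequestration if it reproduces the clearing alone and fails when iron-loaded. Until then, report lost clearing only as a requirement for the gene and low iron.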